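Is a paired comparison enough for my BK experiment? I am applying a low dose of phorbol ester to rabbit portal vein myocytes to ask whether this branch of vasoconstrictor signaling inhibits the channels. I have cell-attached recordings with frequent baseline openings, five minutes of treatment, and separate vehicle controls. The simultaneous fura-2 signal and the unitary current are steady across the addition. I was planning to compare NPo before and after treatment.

Your steady fura-2 signal is the deciding detail. Stimuli that raise calcium can activate BK channels enough to disguise inhibition, which is when you would first hold calcium high with ionomycin. Your treatment leaves calcium unchanged, and you already have ample activity, so go ahead as planned.

Calculate 1 − NPo(treated)/NPo(baseline) from stable stretches in each patch. Then compare those values with the same calculation in your vehicle controls to account for rundown. A larger decrease with phorbol ester supports inhibition.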